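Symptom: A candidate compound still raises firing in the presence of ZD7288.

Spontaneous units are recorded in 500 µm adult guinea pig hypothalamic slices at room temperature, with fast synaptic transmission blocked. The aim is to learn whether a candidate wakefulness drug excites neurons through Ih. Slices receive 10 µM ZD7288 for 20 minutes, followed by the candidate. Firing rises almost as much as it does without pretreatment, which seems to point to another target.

Extend the ZD7288 pretreatment to about 90 minutes before ruling out Ih. In thick, cool tissue, block can take well over an hour to approach completion, probably partly because the drug reaches deep cells slowly. Fast bath exchange does not prevent this. After 20 minutes, plenty of Ih may remain for the candidate to enhance.

The 90-minute figure comes from limited evidence in spinal cord, so verify it in hypothalamus. Voltage-clamp a few neurons at matching depth, temperature and flow, delivering 1.5-second steps from −60 to −130 mV throughout wash-in. Measure Ih as the steady-state current less the instantaneous current. Adopt the time at which fractional block, 1 − I(t)/I(baseline), settles close to 1. Do not judge this from firing, which can stay steady during partial block.

Take the reference rate from the last five minutes of pretreatment, then add the candidate with all blockers still present. Compare its effect with that in slices given vehicle for equally long, and check waveforms for lost units. A vanished response supports a role for Ih without proving one, since lengthy ZD7288 treatment can affect other channels.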